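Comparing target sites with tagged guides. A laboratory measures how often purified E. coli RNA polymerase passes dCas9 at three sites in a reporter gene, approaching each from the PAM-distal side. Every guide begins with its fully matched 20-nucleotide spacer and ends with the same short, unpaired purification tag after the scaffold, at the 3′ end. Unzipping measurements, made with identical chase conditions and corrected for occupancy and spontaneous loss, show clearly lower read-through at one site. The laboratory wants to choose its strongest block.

Choose the site with the lowest corrected read-through, after confirming that the difference holds across replicate chambers. Extra guide nucleotides complicate such a ranking when they dangle from the 5′ end, where they probably help the RNA peel away as polymerase rezips the DNA. Here every 5′ end is fully paired, and the shared tag lies beyond the scaffold, away from where peeling begins. The comparison therefore stands as measured. Report each value with its confidence interval, and use the winning guide as it is.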